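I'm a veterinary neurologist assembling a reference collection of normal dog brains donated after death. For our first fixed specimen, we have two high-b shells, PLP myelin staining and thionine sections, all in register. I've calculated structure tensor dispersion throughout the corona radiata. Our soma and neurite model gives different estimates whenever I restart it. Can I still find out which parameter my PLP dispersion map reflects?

Yes, you can match signal changes to simulated ones. First, though, measure PLP area fraction, plus thionine area fraction and dispersion. Where PLP density falls steeply as dispersion rises, expect your map alone to select extra-axonal replacement of axons. The two patterns share an anisotropy drop, so density's small effect on the spherical mean tips the balance.

Centre all four maps and fit them together, with an intercept, to the shells' l=0 and l=2 invariants. Everything else depends on this adjustment.

Your observed pattern Δy is the PLP dispersion slope multiplied by the map's central 99.8% range. A voxel bootstrap provides its covariance C. Sample some 20,000 realistic parameter combinations, vary one parameter or fraction exchange at a time, and estimate the derivative's mean μ and covariance Σ for your baseline signal. Compare candidates under Δy ~ N(aμ, a²Σ + C), marginalising the change a over both directions and normalising.

Treat canine results as provisional. Check the winner's chi-squared mismatch, and believe a dispersion verdict only if both adjusted shell means barely move.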